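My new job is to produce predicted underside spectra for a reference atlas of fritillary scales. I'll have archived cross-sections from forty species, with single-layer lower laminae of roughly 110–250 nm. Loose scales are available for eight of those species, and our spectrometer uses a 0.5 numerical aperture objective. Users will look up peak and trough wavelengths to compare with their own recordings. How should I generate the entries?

Most entries will be calculated values that people treat as observed ones. If I pass every specimen through the same simplified theory, they will all share its error, so the collection can look perfectly coherent while being wrong throughout. Internal consistency won't reveal that.

Take a 240 nm lamina. At index 1.56 its ideal peak is near 500 nm, or 487 nm through our objective. A user might record 525–565 nm and match the scale to a species with a thicker lamina.

I know that direction only as an empirical finding: peaks and troughs of nymphalid laminae can lie 40–80 nm to the red of calculation, as though each were 20–25 nm thicker. There is no established mechanism to add to my model, and tilt and coating don't supply one. The record across labs is also mixed, so I can't simply borrow the number.

I'll calculate ideal spectra first, averaging over each thickness distribution and the illumination cone. Then I'll record spectra and cut sections from the eight available species, keeping cover and ground scales apart. Six, spanning the thickness range, will set a wavelength offset, and two will test it. If it passes, I'll shift all the entries and state the offset and the setup it belongs to.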